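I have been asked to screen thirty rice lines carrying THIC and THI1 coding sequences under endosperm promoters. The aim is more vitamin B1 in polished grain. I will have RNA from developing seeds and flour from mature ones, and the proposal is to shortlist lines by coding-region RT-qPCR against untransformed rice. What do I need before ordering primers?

I need transgene-specific primers too. Arabidopsis seedlings with both genes under 35S can show normal transcript totals despite over tenfold more free thiamin. If native copies are being turned down there, as seems likely, and if rice does the same, my shortlist could omit productive lines.

I will measure transgene and total transcripts for both genes, confirming that untransformed rice gives no transgene signal. On a few lines, I will quantify thiamin and its two phosphates individually by LC-MS/MS to check whether totals track thiamin. Until then, every expressing line stays.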